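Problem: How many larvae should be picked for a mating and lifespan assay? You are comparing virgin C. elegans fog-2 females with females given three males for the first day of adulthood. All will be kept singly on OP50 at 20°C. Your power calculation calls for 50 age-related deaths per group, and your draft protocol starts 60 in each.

Sixty is probably too few. Over half the virgins can rupture at the vulva, while very few dry on the wall. Brief mating nearly abolishes rupture, but about half then die from internal hatching. Divide the required deaths by a retention of 0.40–0.45, giving about 110–125 per group, and add extra for failed matings. Record each loss by day and cause. Because the groups lose different animals, repeat the comparison counting rupture and hatching as deaths. Results vary between labs, so check retention in a pilot followed until death.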